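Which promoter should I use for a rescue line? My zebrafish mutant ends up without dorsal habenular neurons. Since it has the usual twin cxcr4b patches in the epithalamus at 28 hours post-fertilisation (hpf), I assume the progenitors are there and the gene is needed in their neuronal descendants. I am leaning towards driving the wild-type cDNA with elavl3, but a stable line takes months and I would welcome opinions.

**Best answer:** Stain for cxcr4b again at about 36 hpf, scoring the habenulae apart from the pineal, before you clone anything. Twin patches at 28 hpf are mostly pineal projection neurons and can be present without any habenular progenitors. The real habenular signal is then a few cells on the left at best. You could spend months targeting neurons that are never born.

Add HuC/D and a nuclear label to a fluorescent in situ, and take dorsal confocal stacks. Circle the pineal using anatomy, then inspect each side. Nearly every stage-matched sibling should show habenular expression, and the mutant retina should still stain. Follow up with brn3a at 48 hpf, taking care not to count the tectum.

If both are missing from the habenulae, choose a driver active in early neuroepithelium, since elavl3 probably comes on too late. If cxcr4b is normal and only brn3a is low, a neuronal driver is worth trying. The ages assume 28.5°C and come from scant data, so include an older batch to check for simple delay.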